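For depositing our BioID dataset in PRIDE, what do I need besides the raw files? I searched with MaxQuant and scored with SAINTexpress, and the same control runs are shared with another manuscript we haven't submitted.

You'll need the search results, the information to reproduce them, and a clear map of files to samples. Gather these for the PRIDE submission tool:

1. Zip the MaxQuant txt folder and include mqpar.xml and the exact FASTA, with any fusion sequences. Native MaxQuant output normally makes a "partial" submission, which gets a PXD accession and satisfies most journals. A "complete" one needs mzIdentML or mzTab plus peak lists.
2. Add the SAINTexpress bait, prey and interaction inputs and the unfiltered output, noting versions, control compression and your BFDR cutoff.
3. Provide a sample table, preferably SDRF, linking each raw file to its bait, condition, replicate and control status.
4. Prepare a title, description, keywords, sample and data processing protocols, species, cell type, instrument, modifications and lab head details.

Include the shared controls, because your scores can't be reproduced without them. They become public with this dataset, so agree that with the other manuscript's authors, then cite this accession and declare the reuse in that paper.

Check whether the unpublished baits were in the same MaxQuant search, as its tables would expose them. If so, rerun the search and scoring with only this paper's samples and controls, and update the manuscript to match.

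The deposit stays private during review, so give the journal the reviewer access details.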